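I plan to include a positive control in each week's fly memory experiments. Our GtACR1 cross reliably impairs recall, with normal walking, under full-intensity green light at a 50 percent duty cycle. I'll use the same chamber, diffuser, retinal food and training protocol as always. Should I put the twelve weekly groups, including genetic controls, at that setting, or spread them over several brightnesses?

Best answer: Relying on one maximal stimulus can be risky, because behavioral effects don't always increase with the force of a manipulation. In optogenetics, a phenotype present in dim light can be missing in the brightest, so an unfamiliar neuron may be wrongly declared irrelevant.

That mistake requires you to be guessing which dose works. You already know that this driver and opsin give a phenotype at this dose, in this chamber and task. Full-intensity light can work perfectly well for silencing, and for your cross it does. Spreading twelve groups around would just make the weekly check noisier.

Use your established setting. Divide the groups between the experimental cross and its genetic controls, keep the 50 percent duty cycle, and compare the recall deficit with its usual range.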